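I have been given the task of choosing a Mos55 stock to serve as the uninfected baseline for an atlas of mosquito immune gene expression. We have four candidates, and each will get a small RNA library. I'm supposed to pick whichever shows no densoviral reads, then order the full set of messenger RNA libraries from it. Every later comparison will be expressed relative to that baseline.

The whole atlas leans on the word "uninfected," and a lack of reads can't supply it. Mos55 is the very line in which a stock can be positive for densovirus by RT-PCR and show no densoviral small RNAs, while another positive stock shows lots. By choosing the emptiest library I might simply choose an infected stock, and any effect of its virus would be built into every fold change. Handsome microRNA and transposon piRNA peaks wouldn't protect me, since they say only that the library prep succeeded.

All four candidates need a direct test before I spend the sequencing budget.

First, I'll extract total RNA from each and split it three ways, for no treatment, DNase I and RNase A. This is a DNA virus, and its genome can end up in my RNA.

Second, I'll digest 10 µg per enzyme at 37°C for 30 minutes, heat to 65°C, clean up with phenol–chloroform and precipitate with isopropanol.

Third, I'll reverse-transcribe with random primers and amplify two viral regions, with a ribosomal protein gene as the host control. Each run gets a known positive, a no-template well and wells from which reverse transcriptase was omitted.

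Fourth, once the controls pass, I'll check that the two viral targets agree. If a signal remains after DNase and disappears without reverse transcriptase, I'm seeing transcripts. If it remains after RNase, I'm seeing DNA, and I can follow that up by PCR on a DNA extract.

Fifth, I'll keep two columns in the selection sheet, one for infection and one for small RNA response. A candidate with nothing but an empty library goes down as undetermined.

Any confirmed positive counts as infected and is out as a baseline, even if that eliminates all four and I must find a fifth. I'll place the order only for a stock that earns "virus not detected" in the controlled RT-PCR.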